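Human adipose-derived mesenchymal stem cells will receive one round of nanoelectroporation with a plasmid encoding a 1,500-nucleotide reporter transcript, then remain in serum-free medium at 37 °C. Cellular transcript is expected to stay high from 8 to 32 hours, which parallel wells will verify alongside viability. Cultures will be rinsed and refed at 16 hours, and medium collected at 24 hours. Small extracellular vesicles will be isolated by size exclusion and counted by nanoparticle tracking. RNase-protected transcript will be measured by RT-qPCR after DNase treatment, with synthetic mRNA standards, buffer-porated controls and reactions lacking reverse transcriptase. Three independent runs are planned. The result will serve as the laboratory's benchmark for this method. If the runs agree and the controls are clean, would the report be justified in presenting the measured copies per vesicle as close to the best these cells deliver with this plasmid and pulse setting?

Clean controls would give me good reason to trust the number itself. Leftover plasmid is the obvious source of false copies, and DNase with reactions lacking reverse transcriptase covers that. RNase removes exposed transcript, size exclusion removes most soluble protein, and good viability would make debris a small concern. Nanoparticle tracking counts some particles that aren't vesicles and misses the smallest that are, but I can accept that in a benchmark always measured the same way.

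Calling the number close to the best is a further claim, and it depends on which vesicles reach the tube. The rinse at 16 hours removes everything released until then, so the sample represents only hours 16 to 24. Cellular transcript is already high at 8 hours. At least eight hours of potentially well-loaded vesicles therefore leave with the old medium.

Does steady transcript in the cells mean that those vesicles resemble the later ones? It would if loading depended only on abundance. But poration injures membranes and admits calcium, which stimulates vesicle release, and that response fades as cells recover. Export could be richest while fresh transcript overlaps with the response, then decline even though the cells remain full of message. Alternatively, an early burst of empty vesicles could dilute the ratio, making later collections better. The parallel wells cannot distinguish these possibilities.

If loading peaks early, all three runs will miss the peak alike and agree on a low value. The laboratory might then credit some later modification with an improvement that came only from collecting sooner. I suspect the earlier vesicles are richer, though I cannot say by how much, and I am much surer that this design leaves the matter open.

I would not present the result as near the best. I would collect successive eight-hour intervals from poration to 32 hours and assay each identically, including the plasmid controls. Until that comparison exists, the report can claim only copies per vesicle recovered between 16 and 24 hours.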